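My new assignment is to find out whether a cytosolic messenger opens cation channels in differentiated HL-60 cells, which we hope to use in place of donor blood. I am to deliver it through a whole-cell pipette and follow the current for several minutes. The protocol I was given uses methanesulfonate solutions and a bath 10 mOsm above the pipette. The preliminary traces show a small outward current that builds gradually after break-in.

That slow rise could be the messenger arriving, but it could also be dialysis activating LRRC8A anion current. In primary neutrophils this happens with no swelling, so our extra 10 mOsm offers little reassurance. Even gluconate carries that current, and I have no grounds to think methanesulfonate is excluded.

Perforated patch would keep my messenger out, so I need a blocker. I will record with 100 µM NPPB continuously present, using mostly gluconate on both sides. I will sum concentration times charge squared over the pipette ions, halve the total, and aim for 150 mM, since lower ionic strength boosts the anion current. For proton current I will add 100 µM free zinc, compensating for gluconate's binding of zinc and calcium.

NPPB might affect my channel, so I will compare it with 10–20 µM DCPIB before settling the recipe. HL-60 cells may also behave differently from neutrophils. I will therefore run full-length pilots without messenger and finish each in chloride, with matched free divalents and corrected junction potentials. If outward current jumps, my block is incomplete.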